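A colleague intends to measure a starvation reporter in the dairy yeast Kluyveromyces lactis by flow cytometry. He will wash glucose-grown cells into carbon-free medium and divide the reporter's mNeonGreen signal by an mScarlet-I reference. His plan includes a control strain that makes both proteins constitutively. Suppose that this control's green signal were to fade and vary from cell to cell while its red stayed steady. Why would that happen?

That pattern occurs in Saccharomyces cerevisiae BY4741 after abrupt glucose withdrawal, and it lowers and scatters the ratio independently of reporter activity. A minority of those cells also acidify strongly. The cause of the fading is unsettled. Acid could quench mNeonGreen, whose reported pKa is about 5.4 against 4.0 for mScarlet-I, or the acidic cells, which survive poorly, could damage or degrade it.

Since the effect is established in BY4741, his plan needs its own check in K. lactis. He should shift three cultures expressing both proteins from matching constitutive promoters, keep equally washed controls in plentiful glucose, and examine single cells beforehand and after 4 and 8 hours. This reveals the distortion without explaining it.

One tight ratio peak at its original position means he can proceed as planned. If red also ceases to follow size, he should reject both readouts. If green alone fails, he should adopt a workaround used in practice without an accuracy comparison to the ratio: rebuild the reporter with mScarlet-I, verify it with a known stimulus, and divide each cell's red height by its forward-scatter height.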